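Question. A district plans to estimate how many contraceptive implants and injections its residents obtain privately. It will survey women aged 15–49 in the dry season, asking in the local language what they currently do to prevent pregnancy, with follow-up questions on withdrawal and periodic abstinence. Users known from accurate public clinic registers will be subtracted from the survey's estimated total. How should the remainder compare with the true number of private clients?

Model answer. The subtraction joins two counts made differently: one is recorded at the time of service, while the other depends on what people think to mention. Unaided answers can miss whatever is private or long settled, probably because respondents hold it back or don't see it as current behaviour. Any such shortfall passes whole into the remainder.

Here, implants and injectables reach the survey total only if volunteered. The remainder may therefore be too small, or even negative, and the district could wrongly dismiss private providers as unimportant.

Clinic methods can need prompts too. Naming them sometimes doubles reported implant and injectable use. Indeed, modern gains can rival traditional gains when all methods are counted, and tend to exceed them when each woman is assigned her most effective one.

Studies disagree about this, so the district should check it in a pilot. After the open question, describe each method not volunteered and ask about use in the past month, including among women who denied use or already named something. Record both answers and calculate the remainder from each. Since prompts may also invite overreporting, investigate a large gain by comparing interviewers and asking for insertion or injection dates before subtracting.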